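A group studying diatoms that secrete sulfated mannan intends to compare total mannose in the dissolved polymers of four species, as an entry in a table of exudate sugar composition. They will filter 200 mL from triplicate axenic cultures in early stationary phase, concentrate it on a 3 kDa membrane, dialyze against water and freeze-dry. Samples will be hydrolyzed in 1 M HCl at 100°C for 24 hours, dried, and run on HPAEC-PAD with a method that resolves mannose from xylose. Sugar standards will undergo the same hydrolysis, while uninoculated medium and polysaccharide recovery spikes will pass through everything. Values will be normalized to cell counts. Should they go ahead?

The step with the most room to mislead is the hydrolysis, because one set of conditions has to serve four species whose polymers may be built differently. Long heating in dilute HCl is a compromise suited to mixed marine carbohydrates. It works when the glycosidic bonds break within the time allowed, the sugars emerge without substituents, and enough of them survive to be measured. So what matters is whether a sulfated mannan departs from any of that.

Sulfate would be a problem if it stayed attached, since mannose sulfate would not elute with free mannose, and a heavily sulfated species would look mannose-poor. But sulfate esters are acid-labile, and 24 hours in 1 M HCl at 100°C is ample treatment to remove them. The backbone could resist if it were crystalline, as some structural mannans are, but these polymers were collected in solution and are accessible to the acid. Linkages involving uronic acids can be stubborn too, although nothing described suggests that much of the mannose is held that way.

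The opposite risk is destroying mannose after its release. Hydrolyzing the standards alongside corrects for most of that. The correction is slightly imperfect, because free sugar is exposed from the start, but that is unlikely to matter for a composition table. The polysaccharide spikes will also reveal substantial losses on the membrane or during drying.

Seawater brings its own difficulties, since salt disturbs the chromatography and mannose often coelutes with xylose. Dialysis deals with the first, their separation deals with the second, and the medium blank accounts for sugar from reagents and membranes. With axenic cultures, bacteria are neither eating nor adding polymer. Some cell leakage is possible, but harvesting in early stationary phase limits it, and sampling at a common stage makes the per-cell values reasonably comparable. Small oligosaccharides will pass through the 3 kDa membrane, which is consistent with their aim of measuring polymers.

The material fits the chemistry, and the likely losses are already monitored. They should go ahead as planned.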